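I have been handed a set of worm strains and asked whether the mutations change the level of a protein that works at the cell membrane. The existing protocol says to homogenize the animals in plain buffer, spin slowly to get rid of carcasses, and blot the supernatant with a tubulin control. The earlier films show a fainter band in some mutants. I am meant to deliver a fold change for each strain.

These bands come from whatever stays suspended after the worms are broken and spun. With no detergent present, sheets of plasma membrane and large organelles can go down with the carcasses, taking bound proteins along. So that spin is really a fractionation, and the films show me only one fraction. A mutation that sends more of my protein to the bottom could mimic a twofold loss. Repeating the protocol would repeat the bias, and tubulin would not reveal it.

My priority is therefore the total. I will boil about 100 adults of each strain in 60 µl of lysis and sample buffer containing SDS, then run about 25 worms' worth per lane, uncleared. Those lanes will supply my fold changes.

To explain the old films, I also need the material that was thrown away. I will homogenize matched animals in plain buffer, set aside some input, and immediately spin the rest as before, noting the g-force because rpm depends on the rotor. I should check under the microscope that the strains broke up equally well.

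Each pellet gets resuspended to the same volume as its supernatant. I will boil both in sample buffer and load equal volumes, as matching protein masses would misrepresent the split. The two signals should sum to roughly the equivalent input. Then I can calculate p = pellet/(pellet + supernatant). If tubulin splits alike across strains, I expect:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

If the total is down and p is steady, there really is less protein, and transcription or turnover becomes worth studying. If the total holds and p is up, I have redistribution. I would then image against a membrane marker, because aggregates pellet too. I might see both effects.

I have little basis for predicting p, and related mutants can differ, so I will measure every strain in independent preparations.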